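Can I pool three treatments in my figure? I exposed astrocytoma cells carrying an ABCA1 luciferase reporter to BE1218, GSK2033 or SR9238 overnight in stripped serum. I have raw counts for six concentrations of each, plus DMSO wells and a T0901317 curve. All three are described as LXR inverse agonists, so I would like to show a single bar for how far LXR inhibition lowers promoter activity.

BE1218 is the name that stands out. Despite its label and shared scaffold, it can partially activate this reporter, while GSK2033 and SR9238 suppress it. Pooling could cancel real effects.

For each compound, calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. At your working concentration, group positive responses as activation and negative ones as suppression, leaving differences within replicate error unranked. SRC1 coactivator recruitment to LXRβ can support the assignment. Evidence on BE1218 is limited and conflicting, so let your own curves decide.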